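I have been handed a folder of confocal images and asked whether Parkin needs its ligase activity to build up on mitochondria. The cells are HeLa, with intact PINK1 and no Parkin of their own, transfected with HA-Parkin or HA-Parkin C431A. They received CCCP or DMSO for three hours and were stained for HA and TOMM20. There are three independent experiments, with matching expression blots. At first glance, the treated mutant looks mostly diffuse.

Before I interpret a dead Parkin mutant, I need to know what is attached to it. Parkin ordinarily deposits ubiquitin, PINK1 phosphorylates it, and the new phospho-ubiquitin draws in more Parkin. A self-associating tag can bypass that loop. With dimeric GST or oligomeric Ash, C431A visibly accumulates, probably because each molecule that finds phospho-ubiquitin brings others along. That is useful for trapping fleeting E2 interactions, but it would spoil a test of whether catalysis is needed.

These constructs carry only HA, a short peptide that does not self-associate. There is also no endogenous Parkin to lay down ubiquitin for the mutant. The ordinary comparison is therefore the right one, and I can use the images as they are.

1. I will check the blots for comparable amounts of full-length protein, so that poor expression cannot explain a weak signal.
2. I will hide the sample names and define a positive cell as one whose HA signal is clearly concentrated on TOMM20-stained mitochondria relative to the surrounding cytosol.
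3. I will score over 100 transfected cells per condition in each experiment, using the same brightness range for both constructs.
4. I will divide positive cells by scored cells for each condition, treating the three experiments as the replicates.
5. I will confirm that wild type is diffuse in DMSO and translocates in CCCP, which shows that the treatment and the PINK1 response worked.
6. I will compare the increase over DMSO for the mutant with the increase for wild type.

If the counts bear out my first impression, I will report that efficient recruitment requires Parkin's catalytic activity under these conditions. I will say that the mutant is recruited poorly, since a little binding could be hidden by the cytosolic signal. Nothing here calls for new constructs.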